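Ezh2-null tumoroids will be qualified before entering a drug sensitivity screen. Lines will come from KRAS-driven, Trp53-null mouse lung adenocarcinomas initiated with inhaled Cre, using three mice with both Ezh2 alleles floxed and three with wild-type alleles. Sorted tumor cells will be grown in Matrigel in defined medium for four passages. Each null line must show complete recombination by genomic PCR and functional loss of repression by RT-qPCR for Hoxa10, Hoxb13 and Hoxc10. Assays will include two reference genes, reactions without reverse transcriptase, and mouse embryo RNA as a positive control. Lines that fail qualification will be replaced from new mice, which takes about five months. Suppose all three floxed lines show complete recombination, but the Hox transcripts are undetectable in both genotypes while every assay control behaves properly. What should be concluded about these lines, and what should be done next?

Removing a repressor permits transcription only where the cell also has the means to activate the gene. Hoxa10, Hoxb13 and Hoxc10 belong to posterior developmental programs, whereas lung epithelium derives from the foregut. These tumoroids may lack the necessary activators, particularly in a defined medium, or may keep the loci silent through DNA methylation. Such genes can respond to Polycomb loss in some settings, but nothing supplied shows that they must do so in these cells.

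The assay controls settle a narrower matter. Embryo RNA shows that the primers work, the reference genes show that the samples contain usable cDNA, and the reactions without reverse transcriptase exclude a genomic signal. The transcripts are therefore probably absent or very scarce. None of these controls shows what a true Ezh2-null lung tumoroid should express, and silence in both genotypes is compatible with either retained or lost Ezh2 function.

Could function really have been retained? Overgrowth by cells that escaped Cre is a real possibility in such tumors, but complete recombination in the cultured lines argues strongly against it. Protein and histone methylation inherited from before deletion should have been diluted during tumor growth and four passages. Partial compensation by Ezh1 remains possible, and would matter for the screen, but three silent genes cannot distinguish that from a lack of activation.

Applying the rule as written would thus risk discarding three valid lines. Replacements would share their tissue of origin, drivers and medium, so they would probably fail the same test five months later. Any that passed might be unusual in lineage state, which would confound the drug comparison.

The lines should be regarded as genetically deleted and very probably null, with the Hox result uninformative about function. They should be kept, and the Hox criterion replaced by an immunoblot for H3K27me3, normalized to total H3 and compared with the wild-type lines. Those showing a marked loss should enter the screen, while any retaining the mark should be held for investigation.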